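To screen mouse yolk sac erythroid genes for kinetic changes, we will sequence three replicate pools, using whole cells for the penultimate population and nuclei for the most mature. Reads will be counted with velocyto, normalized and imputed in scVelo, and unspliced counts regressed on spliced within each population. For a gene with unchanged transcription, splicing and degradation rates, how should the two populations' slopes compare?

The slope of unspliced on spliced counts depends on both RNA kinetics and which RNA is collected. In whole cells near steady state, splicing balances degradation, so the slope approximates the degradation rate divided by the splicing rate, multiplied by a capture factor.

A laboratory's general bias in capturing introns would affect that factor, but if shared by both populations it would largely cancel. The important difference here is the starting material. Nuclei retain nearly all unspliced RNA while losing the cytoplasm, which holds most spliced RNA. The nuclear spliced pool is therefore governed mainly by export rather than cytoplasmic decay.

As a rough illustration, a cell with 10 unspliced and 100 spliced molecules has a ratio of 0.1. If only 10 of those spliced molecules are nuclear, its nucleus gives a ratio of 1, with no kinetic change. Stable, abundant erythroid messages such as globins could shift even more. Normalization can remove some of the global shift, but it cannot correct gene-specific nuclear fractions. Imputation cannot restore the missing cytoplasm, and all three pools will reproduce the same bias.

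An unchanged gene should therefore generally show a steeper slope in the mature, nuclear population, often severalfold before rescaling, which would mimic a transcriptional boost or other kinetic change. Because preparation and maturation stage are completely confounded, the screen cannot separate them. Both populations should be prepared the same way, preferably as whole cells, or at least one population should be sequenced both ways to estimate the offset for each gene.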